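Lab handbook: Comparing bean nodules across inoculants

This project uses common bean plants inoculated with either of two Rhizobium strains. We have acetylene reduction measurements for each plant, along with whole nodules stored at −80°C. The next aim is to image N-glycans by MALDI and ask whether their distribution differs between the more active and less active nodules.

1. Fix intact nodules in 10% formalin for 24 hours, rinse, dehydrate, clear and embed in paraffin. This matters most: unfixed cryosections can produce no glycan signal, probably through protein loss or poor enzyme access. Earlier freezing is acceptable.
2. Mount 7 µm sections from both groups on one indium tin oxide slide, so that they receive identical treatment.
3. Bake for an hour at 60°C, dewax and rehydrate, because wax blocks aqueous reagents.
4. Steam for 30 minutes in citraconic buffer near pH 3 to make the fixed proteins accessible.
5. Desiccate without exchanging into water, because the enzyme needs a low pH.
6. Spray PNGase H+ at about 100 U/mL and keep humid at 37°C for two hours. This enzyme also frees core α1,3-fucosylated glycans.
7. Apply CHCA and image in positive mode at 50 µm to resolve tissue zones.

Take one spare nodule through these steps first, since the evidence is sparse and other groups' outcomes vary. A couple of dozen compositions is a reasonable hope. If you see almost none, review fixation, retrieval and acidity.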